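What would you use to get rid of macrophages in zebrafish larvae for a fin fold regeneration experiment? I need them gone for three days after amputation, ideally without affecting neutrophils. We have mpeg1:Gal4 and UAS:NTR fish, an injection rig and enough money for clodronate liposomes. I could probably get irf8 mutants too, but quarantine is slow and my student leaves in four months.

Use your mpeg1:Gal4 and UAS:NTR fish, because continuous prodrug also kills the new macrophages arising over those three days. Order clodronate now as a backup. I'd skip irf8 mutants, which have excess neutrophils and would arrive too late.

Sort for the brightest, most complete expression at 2 days post fertilisation, treat with 5 to 10 mM metronidazole for 24 hours, and amputate at day 3. Keep the larvae in drug, protected from light and refreshed daily, then measure regrowth from the notochord tip at day 6. Include treated NTR-negative siblings and untreated positives, since prolonged metronidazole may itself affect growth. If it does, try ronidazole at about 2 mM.

Spend the first week checking depletion at amputation and day 6, aiming for at least 80 to 90%. UAS lines silence, leaving macrophages that are both invisible and drug resistant, so check independently with mfap4 in situ hybridisation or neutral red. Count neutrophils with Sudan Black.

If depletion is patchy, switch to clodronate. Inject a few nanolitres of well-resuspended liposomes into the circulation at day 2, with PBS liposomes as the control. It generally spares neutrophils, though macrophages can creep back late on. Repeating the key result this way is worthwhile anyway, and fits within four months.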